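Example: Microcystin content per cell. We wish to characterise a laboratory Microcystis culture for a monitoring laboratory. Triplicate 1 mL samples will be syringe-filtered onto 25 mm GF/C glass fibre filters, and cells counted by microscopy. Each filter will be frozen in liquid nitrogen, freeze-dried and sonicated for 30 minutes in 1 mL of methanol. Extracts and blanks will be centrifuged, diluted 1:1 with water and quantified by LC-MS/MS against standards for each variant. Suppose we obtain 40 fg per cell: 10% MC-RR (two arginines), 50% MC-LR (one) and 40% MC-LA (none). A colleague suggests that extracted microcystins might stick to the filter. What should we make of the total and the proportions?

It helps to follow the microcystin through your procedure. During filtration it sits inside a cell, which spends only a minute or so on the filter before freezing. That is too brief for much new synthesis, and gentle pressure should rupture few Microcystis cells, so the original content should reach the liquid nitrogen largely intact.

Freeze-drying and methanol then break down that protection. The molecule spends 30 minutes among fine glass fibres, whose large surface carries negatively charged silanol sites. MC-LA has no arginine and little reason to stay there. MC-LR has one positively charged guanidinium group with which to bind, and MC-RR has two. Methanol disrupts hydrophobic sticking, but without added acid or salt it offers little competition for those ionic sites. During centrifugation, any bound molecule goes down with the fibres, so the water added afterwards never gets a chance to recover it.

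Could enough bind to matter? At roughly a million cells per mL, you have only tens of nanograms of microcystin facing tens of milligrams of glass, so the surface is unlikely to saturate. Substantial losses are plausible, and neither blanks nor standards that bypass the filter would show them. Purely as an illustration, recoveries of 25% for RR, 50% for LR and 100% for LA would mean a true content of 72 fg per cell, split about 22%, 56% and 22%.

Your colleague is probably right. Treat 40 fg per cell as an underestimate, with RR most under-represented, LR also under-recovered and LA's share inflated. The size of the correction needs measuring. Freeze and thaw whole culture, extract it without a filter, and subtract the dissolved microcystin measured in a fresh culture's supernatant. Also take a mixed standard through the methanol extraction with and without a clean filter. Use the filter-free values unless a revised solvent, such as acidified aqueous methanol, recovers all three variants.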